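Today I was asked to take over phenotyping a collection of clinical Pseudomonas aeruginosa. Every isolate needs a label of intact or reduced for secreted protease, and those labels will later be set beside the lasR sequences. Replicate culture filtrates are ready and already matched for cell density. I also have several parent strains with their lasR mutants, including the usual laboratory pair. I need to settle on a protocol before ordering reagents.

Most people would order hide powder azure and validate it on the laboratory pair. That check can pass while deficient clinical isolates still read as normal, so I would risk false "intact" labels.

Instead, I will test every filtrate for both casein clearing on milk agar and dye release from Elastin-Congo Red, calibrating against diluted wild-type filtrate. With isolate genotypes concealed, I will draw thresholds between parent and mutant controls, including clinical backgrounds. Both above means intact, both below means reduced, and mixed results get repeated. No hide reading will reverse a reduced call.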